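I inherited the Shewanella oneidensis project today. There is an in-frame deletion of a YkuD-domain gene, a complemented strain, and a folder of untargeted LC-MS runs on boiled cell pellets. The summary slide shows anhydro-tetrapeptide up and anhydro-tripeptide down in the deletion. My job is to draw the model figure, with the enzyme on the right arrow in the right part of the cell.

My first impulse is to draw a cytoplasmic arrow from tetrapeptide to tripeptide. But where did that tripeptide come from? Some was already tripeptide in the wall, thanks to periplasmic L,D-transpeptidases. If I have lost one of those, I could get this slide with the recycling carboxypeptidase working perfectly. The rescue only tells me I have the right gene.

I need something made in the cytoplasm. UDP-MurNAc-tetrapeptide fits, since Mpl builds it when imported stems go untrimmed. I'll look for it this afternoon. A large peak, with less UDP-MurNAc-pentapeptide, would favor the carboxypeptidase.

I also need to see the source material, so I'll digest sacculi with muramidase. Fewer tripeptide stems, glycine-exchanged stems and 3-3 links would favor the transpeptidase.

Meanwhile I'll start ampG deletions in parent and mutant to shut off import, keeping both cells and supernatant. If the anhydro-tetrapeptide gap closes, my arrow probably belongs inside. If it stays, the enzyme probably acts before import.

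These patterns may not transfer to Shewanella, so I'll check for paralogs that could mask a wall change. The figure keeps its question mark for now.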